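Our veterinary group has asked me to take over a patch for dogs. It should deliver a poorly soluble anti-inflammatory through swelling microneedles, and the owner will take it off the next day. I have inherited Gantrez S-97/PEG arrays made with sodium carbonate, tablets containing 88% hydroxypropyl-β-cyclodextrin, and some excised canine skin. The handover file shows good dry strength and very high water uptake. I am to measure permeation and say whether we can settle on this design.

What worries me is that nothing in the file exposes the gel to the dissolved tablet. Concentrated hydroxypropyl-β-cyclodextrin can cause this kind of Gantrez needle to part with its tips within a day. I could get a respectable permeation curve from a patch that leaves polymer in the dog. Dropping the cyclodextrin would probably cost me the delivery, so the gel is the thing to vary.

First, I will make PVA/PVP arrays as my preferred candidate. By weight, I need 15% PVA (85–124 kDa), 10% PVP (58 kDa) and 1.5% citric acid in water. After casting and drying, they get three hours at 130 °C to crosslink. I expect them to swell several times less, but that need not mean less drug gets through.

Second, both gels go into canine skin under our real tablets for the entire 24 hours, in replicate.

Third, I will duplicate that setup with glucose in place of cyclodextrin. It resembles cyclodextrin's subunits without forming inclusion complexes, so it should show what damage comes simply from swelling and peeling.

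Fourth, I must not wipe anything until I have looked at each array and its site under magnification. A plug in a pore could easily pass for deposited drug. I will treat it as a possible tip and check the corresponding needle.

Fifth, each replicate gets its own figure, calculated as 100 × needles missing tips / needles present at the start.

Sixth, I will judge clean removal before looking at permeation. If only the cyclodextrin group breaks, that gel is out. If the glucose group breaks too, I need to revisit my cure, the swelling or my technique.

The evidence behind this concern is slight and comes from pig skin. I do not know how many tips might go, how early, or exactly why. Any move to shorter wear, less cyclodextrin or a carbonate-free gel will need its own run.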